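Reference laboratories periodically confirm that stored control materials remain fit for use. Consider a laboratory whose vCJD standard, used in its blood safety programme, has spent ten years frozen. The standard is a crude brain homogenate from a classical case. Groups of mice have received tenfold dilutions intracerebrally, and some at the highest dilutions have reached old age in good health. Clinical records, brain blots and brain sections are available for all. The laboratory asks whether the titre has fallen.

The tissues needed to score a bioassay depend on the exposure. Intravenous blood products, particularly plasma, can produce infection detectable only by spinal cord immunohistochemistry, or illness lacking detectable abnormal prion protein. Such experiments require cord sampling and wider case definitions. Here the inoculum is crude classical brain delivered intracerebrally, so conventional brain scoring is appropriate.

Count a mouse as positive when its brain contains protease-resistant prion protein or specific deposits. Count healthy survivors with negative brains as negative, provided they completed the full observation period. Handle early unrelated deaths according to the rule used in the original titration.

Next, tabulate the positive fraction at each dilution and estimate the 50% endpoint by the Spearman–Kärber method or a fitted dose-response curve. Correct for the amount inoculated to express the titre per gram of brain.

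Subtract the original log titre from the new one. For independent estimates, the standard error of this difference is the square root of the sum of their squared standard errors. A confidence interval wholly below zero indicates a loss, assuming the mouse line and procedure are unchanged.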